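Today's reading had one theme: when recovery depends on sticking, what I keep is a selected sample.

Clumping Bacillus strains coat seedling roots thickly in liquid culture, but much of that coat shears off during rinsing. Counting bacteria from rinsed roots therefore shortchanges excellent colonizers relative to strains that grow dispersed.

Migration assays count cells beneath a porous membrane. Over long runs, some cross and then fall off, so a drug that loosens attachment can seem to block movement. In both cases, grip gets into the count.

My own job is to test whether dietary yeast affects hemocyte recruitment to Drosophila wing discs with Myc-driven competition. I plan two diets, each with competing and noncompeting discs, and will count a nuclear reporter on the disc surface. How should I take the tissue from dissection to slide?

My cells also sit on a surface, and any rinse will favour those holding tightest. The disc is my root or membrane, so rough handling could make both diets look inactive.

But I shouldn't rescue everything. Bystander hemocytes cling loosely in erratic numbers, while recruits probably grip harder. Unequal retention is my signal, and skipping washes could bury it.

I'll fix for 30 minutes in 4% paraformaldehyde and start with three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20. Since labs report mixed results, I'll first count after zero to five washes, then adopt a point where controls are consistently low and competing discs on standard food still carry cells.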